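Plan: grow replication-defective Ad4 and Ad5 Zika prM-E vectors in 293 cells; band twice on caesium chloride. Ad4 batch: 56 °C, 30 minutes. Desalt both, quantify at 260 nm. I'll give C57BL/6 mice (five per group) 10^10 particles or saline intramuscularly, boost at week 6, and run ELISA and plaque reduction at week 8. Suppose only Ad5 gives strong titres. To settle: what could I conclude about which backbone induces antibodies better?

These vectors must enter cells and express prM-E to induce Zika antibodies, because the antigen is encoded in the genome and is not part of the capsid. Absorbance at 260 nm counts particles whether or not they can do this. Ordinary differences in particle-to-infectivity ratio, roughly severalfold, could shift titres, but equal particle dosing is a standard comparison and would not by itself invalidate the experiment.

The heating step is much more serious. Adenovirus is heat-labile, and 56 °C for 30 minutes is a standard inactivation treatment that disrupts the capsid and reduces infectivity by orders of magnitude. Only Ad4 receives it. Its DNA will still absorb at 260 nm, so the dose will look matched while delivering almost no functional vector. Boosting with the same material will not rescue it.

Strong titres with Ad5 alone would therefore show that the Ad5 vector is immunogenic, but nothing about which backbone is better, since inactivated Ad4 is expected to fail regardless. The comparison needs a fresh, unheated Ad4 batch processed identically to Ad5, with infectious titre and E protein expression confirmed for both before immunisation.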